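Small-angle X-ray scattering measures the spacing of repeated structures in tissue. Embed muscle in Technovit 9100 resin, however, and its filament spacings shrink while its collagen peaks can disappear, for reasons unknown. What reaches the detector depends on how each component weathers preparation. Cell biologists face a similar difficulty.

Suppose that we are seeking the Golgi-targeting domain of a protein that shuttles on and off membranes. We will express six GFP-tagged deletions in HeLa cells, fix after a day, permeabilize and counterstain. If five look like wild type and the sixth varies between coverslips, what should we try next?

All six verdicts would rest on whatever survived treatment. Like collagen and filaments, free and bound protein may fare differently, though by another mechanism. Badly targeted mutants can look normal, probably because their cytosolic pool is extracted, even when another mutant looks dispersed. Processing can also erase true localization, so the sixth might be sound. Laboratories report mixed outcomes, making this something to test.

Before cloning more deletions, image these six alive. Label the Golgi with 1 µM BODIPY TR ceramide–BSA for 30 minutes at 37°C, wash, and chase for 30 minutes. Outline it from the dye alone, and calculate its share of background-subtracted cellular GFP in 20–30 cells per construct. Compare with wild type before declaring any domain necessary or expendable.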